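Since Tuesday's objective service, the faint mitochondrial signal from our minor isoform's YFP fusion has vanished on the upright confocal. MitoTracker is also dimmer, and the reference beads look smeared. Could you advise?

The smeared beads point to the objective or its refitting, so leave your construct alone. Aberration spreads the light, and the faintest signal disappears first. Check these in order, reimaging the beads after each:

1. Reset the correction collar, if there is one, as it is easily moved during service. Start at 0.17 mm for a #1.5 coverslip and adjust for the brightest beads. Open any iris fully.
2. Clean the front lens with lens tissue and the approved solvent, then apply fresh, correct immersion medium without bubbles. Residue or mixed oils can cause this.
3. Confirm that the objective is screwed fully home and that no DIC prism was left in the path.
4. Have facility staff check pinhole alignment, especially if opening it restores far more signal than usual.

To locate the fault quickly, take a z-stack of 100 to 200 nm beads with this objective and another of similar aperture. If only the serviced one is poor, the fault is there, whereas two poor stacks implicate the shared optics or slide. Unequal rings above and below focus suggest the collar or immersion, while a sideways flare suggests a bubble, tilt or displaced element.

If it persists, send the engineer bead images from before and after, and borrow another objective. Raising laser power will mostly bleach your YFP.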